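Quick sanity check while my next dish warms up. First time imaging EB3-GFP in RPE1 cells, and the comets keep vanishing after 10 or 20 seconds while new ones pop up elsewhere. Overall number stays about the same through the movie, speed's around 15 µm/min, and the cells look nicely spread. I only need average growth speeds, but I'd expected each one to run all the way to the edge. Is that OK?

Yes, that's normal. EB3 marks only growing ends, so a comet vanishes when its microtubule pauses, shrinks or leaves the focal plane. Your lifetimes and speed are reasonable for RPE1, and steady comet numbers argue against significant bleaching or damage.

For the next dish:

1. Let it settle at 37 °C, since growth speed is temperature sensitive.
2. Choose dim cells with compact comets and little labelling along the microtubule.
3. Take a frame every 0.5 to 1 second for one or two minutes.

Track with TrackMate or u-track, keeping tracks of at least five frames. Partial runs are all you need for speed. Average per cell, aiming for about ten cells in each of three independent experiments.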